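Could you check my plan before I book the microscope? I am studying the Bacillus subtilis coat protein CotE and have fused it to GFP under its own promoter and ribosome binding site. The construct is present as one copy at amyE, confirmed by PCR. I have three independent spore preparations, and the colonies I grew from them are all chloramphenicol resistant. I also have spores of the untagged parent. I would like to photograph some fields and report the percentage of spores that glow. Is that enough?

Go ahead and count, choosing a few hundred spores per preparation in brightfield before you look at their fluorescence. Set the threshold with the untagged parent, imaged at identical settings. Report p = fluorescent spores / n, where n is the number scored, with standard error sqrt(p(1 − p)/n), and show all three preparations.

The time to worry about such a percentage is when the fusion is carried on a replicating plasmid. Many spores can then be dark even though more than 99% retain the resistance marker, so the count may say more about the vector than about the protein. The remedy is to move the fusion into the chromosome in single copy.

Your construct is already at amyE in one copy, so you have no strain to rebuild and no plasmid retention to measure. Allow enough exposure, because integrated fusions tend to be dimmer. Labeling above 90% is a reasonable hope, although that expectation comes from exosporium proteins in one species. Your count will give the figure for your CotE fusion.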